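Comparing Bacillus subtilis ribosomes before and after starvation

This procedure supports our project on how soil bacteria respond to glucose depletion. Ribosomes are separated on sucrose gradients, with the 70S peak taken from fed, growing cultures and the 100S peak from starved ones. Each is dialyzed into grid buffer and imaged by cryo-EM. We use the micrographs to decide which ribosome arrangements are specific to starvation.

The telling detail is that Bacillus has long-form hibernation promoting factor (HPF), and its fractions sit in dialysis before freezing. A 70S ribosome carrying an HPF dimer can probably capture a vacant partner after the gradient, so even fed samples may show many true 100S particles.

1. Screen both dialyzed fractions for pairs with a repeatable 30S–30S contact, because peak position does not guarantee what reaches the grid.
2. Prepare the dimer-free baseline from an hpf deletion strain, because subtracting the fed sample would discount real dimers.
3. Hand-count dimers (D) and monomers (M), and report 2D/(2D+M), since each dimer holds two ribosomes. Label it as a grid measurement, because it may not reflect the fed or starved cell.
4. Classify pairs from both samples together with their labels, because this shows whether any arrangement belongs to just one source.
5. Rerun dialyzed 70S material on a gradient, because this expectation rests on one other species and an inferred mechanism. A new 100S peak would place the dimers in solution before freezing.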